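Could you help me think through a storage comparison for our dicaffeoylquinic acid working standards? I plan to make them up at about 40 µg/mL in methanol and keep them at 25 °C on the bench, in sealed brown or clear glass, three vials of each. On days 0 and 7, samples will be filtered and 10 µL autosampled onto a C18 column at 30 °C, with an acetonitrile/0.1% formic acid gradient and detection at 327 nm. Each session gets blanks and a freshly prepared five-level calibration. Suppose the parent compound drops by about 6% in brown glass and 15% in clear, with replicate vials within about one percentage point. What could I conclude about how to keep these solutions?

My first thought is whether injection or detector variation between sessions could mimic a loss of a few percent. Fresh calibration corrects for changes in response, and autosampler scatter is usually roughly 1% or less, consistent with your replicate agreement. An error in preparing the calibration stock would shift all vials together, but it would need to be about 6% to explain the brown-glass result, which is unlikely with careful weighing. It also couldn't create the nine-point gap between vials measured in the same session.

I also wonder about methanol evaporating, but sealed vials should lose little, and that would hide degradation rather than create it. The losses make chemical sense: caffeoyl groups undergo trans-to-cis isomerisation in light, while acyl migration and reaction with methanol can proceed without it.

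So I would conclude that light accelerates loss of the parent and that brown glass helps, but neither container keeps these solutions fit for quantitative use for a week at 25 °C. A standard that is 6% low would inflate your results by about 6%. I would prepare working standards fresh and protect them from light. Sealed amber aliquots at −20 °C are a sensible option for longer storage, although this comparison doesn't establish their shelf life.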